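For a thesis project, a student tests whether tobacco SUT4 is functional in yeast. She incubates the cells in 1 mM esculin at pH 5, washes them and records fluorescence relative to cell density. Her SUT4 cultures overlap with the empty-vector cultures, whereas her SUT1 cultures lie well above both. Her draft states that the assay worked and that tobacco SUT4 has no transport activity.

**Question 1. Why is her conclusion premature?**

SUT1 binds its substrate well at 1 mM, but SUT4-type proteins generally need more. Low occupancy combined with a low maximum rate can make genuine uptake indistinguishable from background. Her control validates the conditions only for a high-affinity transporter.

**Question 2. What should she change, and how can she tell whether it suits her protein?**

She should increase esculin to 8 mM while keeping pH 5, and incubate for 60 minutes at 30 °C. That is a usable setting for potato SUT4, though it is no proven optimum and outcomes in other laboratories are inconsistent. She should therefore compare fully dissolved 1, 2, 4 and 8 mM solutions, looking for a repeatable excess over vector cells at the same concentration.

**Question 3. How should she follow up a positive or a negative result?**

A positive needs a competition test with 20 mM sucrose. A partial decrease, beyond any caused by glucose or sorbitol, supports specific transport. A negative needs a radiolabelled sucrose assay, because some working carriers do not accept esculin. Failure to reach the plasma membrane also remains possible.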